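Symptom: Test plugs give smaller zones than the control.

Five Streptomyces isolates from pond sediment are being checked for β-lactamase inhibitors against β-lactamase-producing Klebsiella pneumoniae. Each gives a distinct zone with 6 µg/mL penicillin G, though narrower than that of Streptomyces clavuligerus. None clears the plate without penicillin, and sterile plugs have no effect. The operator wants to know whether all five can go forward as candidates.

Assessment: They can. This dose causes trouble when isolates give no zone, because weak inhibition can go unseen despite a strong control. Such blanks call for comparing 0, 6 and 60 µg/mL. Here every isolate already shows penicillin-dependent clearing, so there is no negative for a higher dose to rescue.

Action: Proceed to routine confirmation. Extract each culture with methanol and test whether the extract blocks nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control. The narrower zones do not call for repeating the plates.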